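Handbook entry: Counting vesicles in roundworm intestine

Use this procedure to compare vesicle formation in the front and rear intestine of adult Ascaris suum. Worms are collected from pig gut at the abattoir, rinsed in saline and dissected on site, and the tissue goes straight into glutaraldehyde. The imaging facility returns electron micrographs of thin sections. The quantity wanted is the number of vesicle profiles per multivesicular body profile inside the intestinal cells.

1. Check how the material was obtained. Cultured gut worms can release mycoplasma that escapes routine plating and contaminates harvested vesicles, so those cultures need ciprofloxacin from washing onward and daily mycoplasma tests. This tissue was fixed immediately and is scored inside cells, so neither measure applies.
2. Select fields systematically from a random start, because choosing by eye favours crowded compartments.
3. Count profiles on coded images, so that expectations cannot influence scoring.
4. Compare regional averages within each worm, because the animal is the independent replicate.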